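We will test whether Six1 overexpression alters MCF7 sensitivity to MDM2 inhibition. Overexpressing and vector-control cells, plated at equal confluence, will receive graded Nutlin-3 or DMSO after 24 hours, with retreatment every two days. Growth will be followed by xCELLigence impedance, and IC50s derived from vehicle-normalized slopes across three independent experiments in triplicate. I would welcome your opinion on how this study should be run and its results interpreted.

I start with what impedance was built for: adherent cells whose electrode coverage rises with their number. MCF7 fits that well. Six1 can loosen junctions and shift cells toward a mesenchymal shape, so the lines may give different signals per cell. However, a constant difference cancels when I divide each slope by that line's own vehicle slope.

What wouldn't cancel is a drug-induced shape change. Nutlin-arrested MCF7 cells can enlarge and flatten, which could make inhibition look weaker. To manufacture a severalfold IC50 shift, that would have to differ substantially between lines and outweigh several days of divergent proliferation. I expect some distortion of the curves, but probably not a false ranking.

I would therefore run the study as planned, using roughly 0.1–30 µM Nutlin-3 with matched DMSO. I would fit slopes over a common window before the vehicle wells plateau, exclude the disturbances after retreatment, and count nuclei in endpoint wells to check any modest shift. A reproducibly higher IC50 with Six1 would indicate reduced sensitivity to growth inhibition, and a lower one sensitization. Impedance alone won't separate arrest from death, and p53 and p21 blots would show whether the p53 response itself has changed.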